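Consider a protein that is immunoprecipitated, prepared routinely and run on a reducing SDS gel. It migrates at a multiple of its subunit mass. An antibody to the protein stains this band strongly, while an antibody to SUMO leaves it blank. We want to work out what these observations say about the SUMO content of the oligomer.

An antibody reports only epitopes it can reach. Roughly,

signal ∝ subunits on the membrane × fraction modified × fraction of epitopes accessible.

Reading a blank as "unmodified" assumes that SDS made everything accessible. Yet this oligomer survived SDS, so it may retain enough structure to bring the last factor close to zero. That factor differs between epitopes, so strong staining with another antibody cannot vouch for it.

The remedy follows: raise accessibility by separating the subunits, while preserving the other two factors. Protect SUMO with NEM during immunoprecipitation, keep a routine reference, and give equal portions prolonged incubation in reducing 2× SDS loading buffer. No universal condition is known, so try 5 to 60 minutes at 95°C. Take the mildest treatment giving nearly complete conversion. Monomer must rise as oligomer falls, or you may simply be losing protein.

Now probe both preparations. New SUMO signal coinciding with your protein, about 15–20 kDa above the monomer per SUMO, supports masking. Confirm it with a SUMO protease. Because accessibility remains unmeasured, this does not give the fraction modified.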